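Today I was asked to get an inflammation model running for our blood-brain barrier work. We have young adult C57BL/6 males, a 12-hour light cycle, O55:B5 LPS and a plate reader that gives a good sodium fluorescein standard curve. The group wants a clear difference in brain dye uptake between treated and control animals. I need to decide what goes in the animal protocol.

Most people would try one shot and go higher if the brains looked like controls. My trouble is that there may be nowhere useful to land. At 3 mg/kg in the evening I should expect hardly any extra dye, and by 5 mg/kg I risk dead mice.

So I'll ask for two smaller doses. Each will be 2 mg/kg intraperitoneally, an hour after the room goes dark, on back-to-back days, calculated from the first day's weights. Fluorescein goes in 24 hours after dose two, with serum collection and perfusion under anesthesia 45 minutes later. That ought to give steady leak while sparing nearly every animal. It means three late evenings, a red lamp, and checks on weight and humane endpoints throughout.

I shouldn't promise success, since the evidence is slim and other groups' experience varies. I'll run a handful of mice beside vehicle controls and look at survival and serum-normalized uptake. If that disappoints, I'll inspect the light timer, injection times and aliquot history before touching the dose.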